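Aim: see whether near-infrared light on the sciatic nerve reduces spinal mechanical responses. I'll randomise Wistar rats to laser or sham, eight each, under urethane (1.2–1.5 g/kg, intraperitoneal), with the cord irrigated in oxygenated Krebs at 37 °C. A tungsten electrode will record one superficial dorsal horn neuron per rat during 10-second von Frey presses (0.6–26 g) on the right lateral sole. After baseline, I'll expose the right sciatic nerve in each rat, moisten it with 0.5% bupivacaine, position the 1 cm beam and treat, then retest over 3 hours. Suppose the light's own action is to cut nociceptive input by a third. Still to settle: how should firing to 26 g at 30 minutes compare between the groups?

Input from the lateral sole travels through the sciatic nerve. Bupivacaine blocks sodium channels, and 0.5% on the exposed nerve should stop conduction within minutes, for roughly an hour or more. At 30 minutes, firing evoked by 26 g will therefore be nearly absent in both groups, leaving nothing for the light to reduce by a third.

Could surgery, prolonged urethane or repeated pressing mimic laser inhibition? The shams share all three, so these should not create a group difference. They share the block too, but it removes the signal, and later readings will be confounded by its wearing off. Moisten the nerve with warm saline instead, and confirm that responses persist before treating.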